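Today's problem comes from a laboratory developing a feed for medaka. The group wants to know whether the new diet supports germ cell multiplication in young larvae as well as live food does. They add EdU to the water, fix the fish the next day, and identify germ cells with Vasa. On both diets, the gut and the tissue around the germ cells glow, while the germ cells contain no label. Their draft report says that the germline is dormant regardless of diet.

Before accepting that, ask what the glowing tissue proves. It proves that those particular cells incorporated EdU. In zebrafish about 8 to 13 days old, immersion can label most of the gonad's somatic cells and none of its germ cells, even as the germ cells multiply. The cause is unproven, findings differ between labs, and we cannot assume medaka behave alike. So check: count germ cells in normally fed larvae every two days across the labeling period. If the population grows without label, the assay has failed.

What would you use instead? Try phospho-histone H3, which is already inside the dividing cell. You may object that mitoses are too rare to count. Two choices answer that objection: amplify with tyramide, and score staining that fills the nucleus. If you wait for metaphase plates and anaphase figures, you miss prophase. In zebrafish, positives can reach roughly half the germ cells, though you must establish the medaka baseline yourself.

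At the bench, fix overnight in cold 4% paraformaldehyde, and give the larvae at least 16 hours in methanol at −20°C. Rehydrate, bleach any obscuring pigment, permeabilize with proteinase K, and block for an hour. Incubate overnight at 4°C with mouse antibody to phospho-histone H3 and rabbit antibody to Vasa. Reveal the first with an HRP secondary and fluorescent tyramide, reveal the second with a fluorescent secondary, and add DAPI. Work out digestion, antibody strength and development time on spare wild types beside a no-primary control, then stick to them.

Next, take optical sections through each whole gonad, no more than 5 µm apart. Count each germ cell once, divide positives by the total, and multiply by 100. Compare diets at closely matched stages.

Remember that this is a relative score that might include G2 cells. It gives no division rate and cannot be set against somatic EdU. Trust a diet effect when later germ cell counts agree and you have checked for death with TUNEL.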